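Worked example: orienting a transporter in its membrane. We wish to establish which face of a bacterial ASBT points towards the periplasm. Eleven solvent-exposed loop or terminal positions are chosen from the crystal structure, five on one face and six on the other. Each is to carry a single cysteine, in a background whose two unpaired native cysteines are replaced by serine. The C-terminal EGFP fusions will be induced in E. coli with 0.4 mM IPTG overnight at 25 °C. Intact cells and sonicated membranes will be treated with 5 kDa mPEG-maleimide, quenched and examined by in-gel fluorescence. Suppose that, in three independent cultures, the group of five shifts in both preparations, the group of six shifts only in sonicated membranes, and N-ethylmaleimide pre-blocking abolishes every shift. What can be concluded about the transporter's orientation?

I first ask how the labelled proteins differ from native ASBT. Each carries two serine replacements, a new cysteine and EGFP, and the shared changes wouldn't cancel between preparations. Could they mislead me? The native cysteines are unpaired, so no disulfide is lost, and serine and surface substitutions are usually mild. Lost transport activity alone wouldn't alter sidedness. The protein would have to insert backwards, which these changes are unlikely to cause because they barely affect the loop charges that guide insertion. Misfolding would tend to scramble the pattern, whereas all eleven sites sort by structural face.

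Sonication also changes more than access to the cytoplasm, since it removes the outer membrane barrier. However, five sites label in intact cells, so reagent evidently reaches the periplasm. The other six stay protected, which argues against inner membrane leakage, and their labelling after sonication shows that they are reactive. Labelling of EGFP itself could mimic that last result, but its cysteines are poorly accessible, and it couldn't explain the intact-cell split.

I conclude that the five-site face points towards the periplasm and the six-site face towards the cytoplasm. This very probably holds for native ASBT too, although it doesn't establish that the mutants transport normally.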